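What counts as a small adjustment depends on where the starting number came from. I have been reading about vectors used to seed a few vascular malformations in newborn mouse brains. A dose that is low for ordinary gene delivery still produces dozens and shortens life. Ordinary doses aim at many cells, this job needs very few, and newborn vessels may be unusually susceptible. A cautious trim leaves you anchored to the wrong case.

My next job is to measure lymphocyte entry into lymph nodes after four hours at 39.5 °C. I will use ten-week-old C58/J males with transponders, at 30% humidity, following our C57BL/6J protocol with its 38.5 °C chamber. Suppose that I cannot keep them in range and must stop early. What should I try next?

My instinct would be to drop one degree, but that would still tie me to a number made for other subjects. The B6 setting is my conventional dose, and overheating is my excess of lesions. I could fail again and wrongly write off the strain.

The size of the correction is a fact about these mice. They hold 39.5 °C in air at 33.5 °C, and exceed 40 °C at 38.5 °C, despite being cooler at rest. Hyperactivity might contribute, but that is untested.

So I will start at 33.5 °C from the outset, with two or three animals read every five minutes until stable. I will add 0.5–1 °C only after a plateau below target, turn the heat down near 40 °C, and remove and cool any mouse at 40.5 °C or in distress.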